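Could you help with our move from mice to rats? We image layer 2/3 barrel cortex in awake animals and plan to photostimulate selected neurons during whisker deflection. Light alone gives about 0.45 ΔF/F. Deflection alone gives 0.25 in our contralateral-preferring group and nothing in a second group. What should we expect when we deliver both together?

Most people would add the responses and discount every cell for touch-evoked inhibition. That underestimates well-driven cells, because the net shortfall falls on untuned and oppositely tuned neurons.

Predict the full sum, 0.70 ΔF/F, for your driven group. Subtract about 0.1 only for the silent group, giving 0.35, which is below light alone.

These expectations rest on limited mouse evidence, so check them in rats. Classify cells on separate trials, then interleave light, whisker, combined and blank trials. Calculate each group's shortfall as light plus whisker minus combined, and use those values thereafter.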